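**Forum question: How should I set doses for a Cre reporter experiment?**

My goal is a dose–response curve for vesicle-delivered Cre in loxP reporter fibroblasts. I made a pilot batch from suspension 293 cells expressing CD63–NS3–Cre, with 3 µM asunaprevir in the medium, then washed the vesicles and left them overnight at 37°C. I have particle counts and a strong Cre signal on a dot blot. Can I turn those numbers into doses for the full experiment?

**Best answer:** Your dose should reflect free Cre, and this batch probably has very little. A dot blot also counts Cre attached to CD63. Cargo loaded under asunaprevir stays almost entirely tethered, even after 72 hours of warming, so a flat curve could be mistaken for failed uptake.

Remake the vesicles without the drug. Cleavage appears slow enough that some fusion is sorted first and releases Cre inside.

1. Transfect the cells and grow them at 37°C in serum-free medium with no asunaprevir. Include a small 3 µM culture to mark the fusion, and an unanchored Cre culture, which should show negligible loading.
2. Harvest at 48 hours. Purify at 4°C by differential centrifugation, iodixanol flotation and a PBS wash. Use fresh or freeze at −80°C, with no warm incubation.
3. Run a western blot of cells and vesicles for Cre. The fusion should lie roughly 60 kDa above free Cre with its remaining tags.
4. Calculate free/(free + fusion), and also free signal per particle. Use the latter to match doses between batches, because early cleavage can give a high fraction with poor loading.
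5. Confirm that free Cre survives proteinase K unless detergent is present.
6. If free Cre is scarce, change production conditions or try a DnaB mini-intein modified for C-terminal cleavage. It can load more, but it also stops cleaving after isolation.
7. Test delivery across a dilution series, with and without an endosomal escape enhancer. Even intein-loaded vesicles can need about 50 µM chloroquine for detectable activity, so titrate its toxicity in your fibroblasts first.

The loading evidence is only representative Cre blots from one producer line. It gives no threshold for sufficient release, so let your own blot and reporter readings set the range.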